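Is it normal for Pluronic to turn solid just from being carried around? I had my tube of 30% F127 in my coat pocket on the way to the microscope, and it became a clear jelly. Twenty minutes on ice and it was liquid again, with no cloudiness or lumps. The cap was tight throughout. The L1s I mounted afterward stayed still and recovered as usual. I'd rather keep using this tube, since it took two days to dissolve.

Yes, that's normal, and you can keep using the tube. F127 is liquid when cold and gels as it warms, because the polymer forms micelles that pack together. At 30%, that happens at roughly 10 to 15°C, so a coat pocket is easily warm enough, and even the bench will do it. The change is reversible and can be repeated many times. With the cap tight, the solution clear and your L1s behaving as usual, there's no reason to think anything has changed.

Store it in the fridge and carry it to the microscope on ice. Chilling your tips and slides gives you a little longer to position the worms before it sets. If it gels again, just put it back on ice and avoid shaking it, since the bubbles are slow to clear. A few small aliquots are handy too, as they melt within minutes and save you from repeatedly opening the stock.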